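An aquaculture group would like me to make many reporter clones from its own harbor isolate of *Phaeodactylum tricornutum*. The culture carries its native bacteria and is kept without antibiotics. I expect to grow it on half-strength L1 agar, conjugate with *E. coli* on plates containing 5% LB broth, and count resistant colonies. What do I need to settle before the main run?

In antibiotic-maintained strain CCMP 632, four days on 5% LB agar before mating more than doubles both harvest and colonies per cell. If this isolate responds likewise, plain plates would cost me over half my clones, but broth could also feed its bacteria. I will grow triplicates for four days with and without LB, count diatoms and inspect them microscopically. Then I will mate equal numbers on LB-containing plates with one donor batch, including a no-donor control that should stay blank. Overgrowth or fewer colonies means plain agar. Otherwise, I will adopt LB if cells or colonies increase.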